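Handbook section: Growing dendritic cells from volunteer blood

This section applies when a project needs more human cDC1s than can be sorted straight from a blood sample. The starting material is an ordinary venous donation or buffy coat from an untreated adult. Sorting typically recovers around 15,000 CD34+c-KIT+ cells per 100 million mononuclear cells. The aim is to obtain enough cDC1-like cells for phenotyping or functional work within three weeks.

1. Irradiate human bone marrow mesenchymal stromal cells (MSCs) at 16 Gy and OP9-hDLL1 at 30 Gy to arrest division.
2. Seed 2,250 MSCs and 750 OP9-hDLL1 per round-bottom 96-well. Using MSCs instead of parental OP9 matters most, giving roughly tenfold more live cells and a higher cDC1-like proportion. OP9-hDLL1 provides Notch signaling.
3. Wash gently after 24 hours and add 1,000 CD3−CD19−CD34+c-KIT+ cells. Skip pre-expansion, because non-mobilized progenitors may not grow without feeders.
4. Use IMDM with 10% fetal calf serum, antibiotics and 50 µM β-mercaptoethanol. Add FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL).
5. Renew half the medium and cytokines every six to seven days. Harvest at days 14 to 21, expecting about 100-fold total expansion.
6. Gate on CLEC9A and XCR1, because monocytic cells also express CD141.
7. Verify yields against OP9/OP9-hDLL1 in a pilot. Other laboratories' experience is mixed, and these research-grade conditions may not work everywhere.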